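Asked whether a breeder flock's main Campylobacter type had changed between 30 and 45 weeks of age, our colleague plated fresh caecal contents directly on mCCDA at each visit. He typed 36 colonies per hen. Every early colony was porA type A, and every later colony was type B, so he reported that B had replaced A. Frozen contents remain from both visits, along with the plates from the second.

The customary reading is that 36 matches put other types below 1 − 0.05^(1/36), about 8%, but this describes only colonies available for picking. Even without enrichment, picks often miss an abundant type growing on the same plate, and the type they favour may supply only around a fifth of direct reads. Both A and B could have been common at both ages. Typing more colonies would repeat the bias.

He should sequence the contents themselves and the total plate growth.

1. Save any isolates needed, then sweep everything from the remaining plates, including confluent areas. At future visits, mix each sample, freeze one portion and plate another.
2. Extract DNA from the sweeps and, using bead beating, from both visits' frozen contents. Dilute against inhibition, beginning at tenfold.
3. Amplify the porA short variable region in triplicate with a high-fidelity enzyme. Sequence deeply, with blanks and preferably a known mixture.
4. Call exact variants, permitting length differences. Exclude chimeras, sequences containing stop codons and variants with ten or fewer reads overall. Surviving rare variants may still be errors or barcode cross-talk.
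5. Verify that rarefaction curves flatten, and subsample to a common depth.
6. Compare paired direct and sweep proportions by Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). Expect reasonable agreement with occasional large departures. Judge replacement from direct reads, and use sweeps to show culturability.
7. For each unpicked type at frequency p, calculate (1 − p)^36. A tiny probability indicates systematic disagreement.

The evidence for this bias is narrow and its mechanism unproven, so his own paired results are the best check. Reads may carry PCR bias and cannot supply a correction factor, and a porA type may contain several strains. Until then, he should report which type was detected at each age without claiming dominance or replacement.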